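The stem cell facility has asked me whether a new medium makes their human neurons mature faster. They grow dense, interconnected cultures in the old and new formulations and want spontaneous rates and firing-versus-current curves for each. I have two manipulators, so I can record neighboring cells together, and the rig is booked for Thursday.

A rushed recording could pass off pipette-induced excitability as maturity. In rat cultures, the mechanical disturbance of sealing starts a calcium wave, and responding neighbors fire more easily for minutes, despite bath-filled pipettes and unaltered input resistance.

I'll hold off all measurements, cell-attached counts included, for 10 minutes (never under 5) after my last seal or attempt, identically for both media. Human neurons may differ, so first I'll patch one, let it recover, seal beside it, and time how long any change in threshold and gain lasts.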